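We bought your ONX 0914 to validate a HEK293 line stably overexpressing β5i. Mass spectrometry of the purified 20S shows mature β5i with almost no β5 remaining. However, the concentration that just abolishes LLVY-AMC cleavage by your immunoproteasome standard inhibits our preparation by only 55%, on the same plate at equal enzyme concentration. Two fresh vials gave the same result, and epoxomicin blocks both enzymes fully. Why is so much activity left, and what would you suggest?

The likeliest explanation is that your enzyme needs a higher dose than the standard. HEK293 cells express little β1i or β2i, so overexpressing β5i mainly produces single intermediate proteasomes containing β1, β2 and β5i. This subtype can need more ONX 0914 than full immunoproteasome, so a dose that only just blocks the standard leaves some β5i active, and 55% does not mean your line has failed. The fresh vials and working control argue against degraded compound.

We suggest these checks, in order:

1. Set the dose on your own enzyme, since the size of the shift may vary. Titrate ONX 0914 from 1 nM to 10 µM on both enzymes and parental HEK293 20S, with 30 and 60 minute pre-incubations. A shifted curve that reaches full inhibition confirms underdosing. Choose a condition that fully blocks your preparation while sparing the parental enzyme, because too much drug also inhibits β5. A reasonable starting point is 1 µM for 30 minutes at 37°C.
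2. If activity persists, test whether other sites cleave the LLVY-AMC, since epoxomicin can block those too. If your current dose abolishes cleavage of the β5i-preferring substrate Ac-ANW-AMC, the remainder comes from elsewhere, and ANW is your better readout. A β1-selective inhibitor such as NC-001 would help assign it.
3. Check residual β5, although a trace is unlikely to explain 45%. A fluorescent activity-based probe, applied with and without ONX 0914, will show which sites remain active.

Keep any SDS or PA28 activation identical throughout. For validation, your mass spectrometry plus ONX 0914-sensitive ANW cleavage well above the parental level would be convincing.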